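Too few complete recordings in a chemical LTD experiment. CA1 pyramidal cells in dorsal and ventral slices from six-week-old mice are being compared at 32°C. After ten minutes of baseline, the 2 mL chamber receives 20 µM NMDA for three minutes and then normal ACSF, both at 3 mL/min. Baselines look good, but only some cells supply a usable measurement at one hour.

Inspect the voltage after induction in the discarded recordings. Strong depolarization with roughly four minutes of firing is expected, but the cell should then settle near its original resting potential. If it never does, residual NMDA is probably sustaining current through receptors relieved of magnesium block. This chamber needs about two minutes for 95% exchange, and tissue clears more slowly. Patching extra cells to replace the losses may just enrich the sample for resistant ones.

To correct this, stop receptor activation with an antagonist.

1. Make the ACSF with 1.3 mM MgCl₂ and 1 mM sodium ascorbate.
2. Prime an additional line with 100 µM APV in that solution, matching its delay to the NMDA line.
3. After three minutes of NMDA, go straight to APV for five minutes.
4. Finish the recording in ACSF.

If cells still stay depolarized, check whether APV reaches the chamber late. If they recover without LTD, look for early arrival or carryover. These settings are workable but not proven optimal, so track recovery in both regions.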